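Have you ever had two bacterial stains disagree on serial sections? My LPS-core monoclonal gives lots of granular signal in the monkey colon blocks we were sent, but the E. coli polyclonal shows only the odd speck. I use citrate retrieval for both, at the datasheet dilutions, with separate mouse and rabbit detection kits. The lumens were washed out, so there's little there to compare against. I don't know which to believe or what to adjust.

These two stains can disagree without either being faulty. A core monoclonal can detect LPS lingering in macrophages after bacteria have broken down, while an E. coli polyclonal favours antigens of the immunising strains. Your granules could therefore be real, but I wouldn't trust either result until you've controlled for the separate kits.

In one run, include a no-primary slide for each kit, a concentration-matched mouse isotype, and both antibodies on a known positive. Colon with faeces retained is useful, and a fixed, paraffin-embedded E. coli pellet is more definitive. I'd read them in this order:

- If the mouse no-primary slide shows the granules, suspect the anti-mouse reagent binding monkey immunoglobulin, which is plentiful in colon. Switch to a monkey-adsorbed secondary, or try adding 2 to 5% normal monkey serum to yours.
- If granules also appear with DAB alone, they are endogenous peroxidase, often in eosinophils, or macrophage pigment. Pigment remains visible on a haematoxylin-only slide. Use fresh 3% hydrogen peroxide for 10 to 15 minutes for the former and a red chromogen for the latter.
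- If the isotype stains but the no-primary doesn't, the primary is probably sticking nonspecifically, so strengthen the protein block and titrate it down.
- If the polyclonal is weak on the positive control, it is under-detecting. Try two and four times the concentration, and compare citrate with pH 9 retrieval, since datasheet conditions are only a starting point.
- If the negatives are clean and both positives work, the antibodies are probably seeing different material, and neither needs adjusting.

For an independent check, use pan-bacterial 16S in situ hybridisation, remembering that a negative doesn't exclude leftover LPS. If it remains unresolved, report "LPS-core immunoreactivity" without calling it translocation.

Ask the sender for the species, fixation time and a healthy control block from the same colony, ideally unwashed. That gives you luminal bacteria as an internal positive and shows how much mucosal signal is normal. If these are African green monkeys, abundant LPS with sparse E. coli can be normal in intact colon, so check epithelial continuity with claudin-3 before reading it as a leak.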